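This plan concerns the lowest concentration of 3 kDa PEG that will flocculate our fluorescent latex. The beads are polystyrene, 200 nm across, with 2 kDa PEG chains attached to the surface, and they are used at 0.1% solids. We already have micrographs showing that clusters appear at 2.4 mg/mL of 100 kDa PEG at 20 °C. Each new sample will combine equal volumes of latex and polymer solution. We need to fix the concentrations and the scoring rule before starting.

The new free chains are barely longer than those attached to the beads. Such small coils may penetrate the soft layer, which may also mask their short-ranged attraction. That explanation is untested, but the practical consequence is that hard-sphere and overlap calculations give doses that are much too low.

We will therefore estimate onset as 40–50 times the long-chain value, or about 95–120 mg/mL. This is already a mass ratio and needs no molecular-weight conversion.

Because mixing halves the concentration, we will prepare PEG at 300 mg/mL and latex at 0.2% solids. Final PEG levels will be 0, 40, 60, 80, 100, 125 and 150 mg/mL, all held near 20 °C.

A sample will count as positive if it separates rapidly, forms sediment and redisperses when diluted below onset. Distinctive cluster shapes are not required. We will report the interval between the last negative and first positive, then subdivide it. Support for the multiplier is narrow, so an entirely negative series will be extended upward using a larger proportion of stock.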